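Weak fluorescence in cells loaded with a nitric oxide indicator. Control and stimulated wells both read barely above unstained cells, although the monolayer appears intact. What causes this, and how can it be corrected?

Poor dye loading or degraded dye is the likeliest cause, since even resting cells should usually read above unstained ones. Assuming a DAF-type indicator, consider these causes in order.

- The dye may be hydrolyzed or in the wrong form. Cells need DAF-FM diacetate, because plain DAF-FM enters poorly. Make a fresh 5 mM stock in anhydrous DMSO and freeze single-use aliquots, protected from light and moisture.
- Serum esterases may cleave the dye before it enters. Load at 5 µM for 30 to 45 minutes at 37°C in serum-free, phenol red-free buffer, wash, and allow 15 to 30 minutes for de-esterification. Try 2 to 10 µM if needed.
- The instrument may be missing the signal. Use about 495 nm excitation and 515 nm emission, or fluorescein filters, with bottom reading in black, clear-bottom plates. Set the gain on a positive well.
- The dye may be leaking out. Read promptly, wash gently and try 1 to 2.5 mM probenecid in all groups.
- The cells may make little NO. The unreacted dye is dim, so this can resemble failed loading. Supply calcium and about 100 µM L-arginine, and stimulate after loading. Buffer with no fuel can also lower the signal in some cells, so if yours is plain saline, compare it with and without 8 mM sodium pyruvate.

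The quickest way to separate these is to add a fresh NO donor, such as 100 µM DEA NONOate, to loaded cells and read for 30 minutes. A strong rise clears the dye and instrument, leaving the stimulus or NO production as the problem. If nothing happens, look under a fluorescence microscope. Bright cells point to reader settings, bright buffer suggests leakage, and darkness throughout points to loading or dye. Keep donor wells away from the others, because NO can spread between wells.

If the donor works but stimulation still doesn't, switch to microscopy or flow cytometry, which often detect signals that a plate reader misses. Failing that, measure nitrite by the fluorometric DAN assay or chemiluminescence, both more sensitive than Griess.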